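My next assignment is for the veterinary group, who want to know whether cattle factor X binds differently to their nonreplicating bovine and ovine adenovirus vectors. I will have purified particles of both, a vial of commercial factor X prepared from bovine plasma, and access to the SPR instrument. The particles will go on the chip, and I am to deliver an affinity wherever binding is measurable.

I should divide the factor X (FX), pretreat one share with GGACK, and test it against a mock-treated share on both vectors. Simply drawing from the same vial is no assurance of fairness, because plasma FX can throw off SPR on certain adenovirus types. That is known only from a passing report on species C viruses with one supplier's product. My animal vectors and bovine protein are open cases, so I need my own evidence.

GGACK irreversibly inhibits factor Xa, traces of which might cause the interference. I don't know how much it will help or whether it will affect binding.

At the bench, I will use a final 125 µM for 30 minutes on ice, with only solvent in the mock. The shares go into separate dialysis beakers at 4°C, containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. The particles get the same dialysis. Then I will determine both FX concentrations at 280 nm.

At the instrument, I will add 0.1% bovine serum albumin and 0.05% polysorbate 20 to that buffer. Each share gets newly prepared CM5 surfaces carrying about 300–5,000 response units of each vector. My series will be four concentrations, one run twice, at 50 µL/min. Every cycle ends with 2 minutes of 3 mM EDTA buffer lacking calcium and magnesium, and 1 minute to re-equilibrate. After double-referencing I will attempt a global 1:1 fit. These vectors may not bind at all, and flat or ill-fitting curves get no constants.

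I am fixing my interpretation now. Two unruly sets of curves mean I examine residual protease, aggregates and the surface. Two repeatable but different sets mean the affinity is undetermined, since I couldn't tell a cure from a change in the protein. Good behavior only after GGACK means I use treated FX for both vectors and redo any untreated comparison. If the sets are repeatable and alike, I will accept this vial for these two vectors and send the results.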